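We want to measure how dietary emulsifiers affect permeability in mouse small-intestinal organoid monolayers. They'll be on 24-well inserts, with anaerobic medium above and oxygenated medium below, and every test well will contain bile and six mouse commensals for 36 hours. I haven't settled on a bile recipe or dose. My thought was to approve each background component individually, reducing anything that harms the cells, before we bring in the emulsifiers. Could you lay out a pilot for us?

Base the pilot on wells that get bile and bacteria together. In human duodenal co-cultures with low apical oxygen, fasted-state bile kills most cells within a day and commensals break the barrier, yet monolayers given both stay alive and tight. The bacteria possibly soften the combined stress of bile and oxygen shortage. Should your mouse cells respond similarly, approving components individually would steer you away from a working model. This pilot will tell you whether they do.

1. Prepare 4 mM bile salts from 1.95 mM taurocholate, 1.95 mM glycochenodeoxycholate and 0.1 mM tauroursodeoxycholate, with 1 mM phosphatidylcholine. Start with 10^4 bacteria of each strain per insert. These amounts come from the human system and are starting values for yours.

2. On one plate, assign three inserts each to no additions, bile only, bacteria only, and bile plus bacteria. Give the last group both at the same time. Make a second, identical plate for the later reading.

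3. Incubate with the anaerobic top and oxygenated bottom you will use for the emulsifiers. Bile that is harmless in air can be lethal at low oxygen, so an ordinary incubator is no substitute.

4. Measure Lucifer Yellow permeability and stain for live and dead cells at 24 hours, then do the same on the second plate at 36. Don't skip the stain, as a dead monolayer can still look confluent.

5. Compare the combined wells with those that had no additions. This is the comparison that sets the dose. Keep the other two groups as controls, but allow them to fail.

6. If the combined wells are leakier or less viable, first try 0, 2, 4 and 8 mM with all six strains present, and choose the passing dose nearest 4 mM. Don't assume that more bile protects better: at 12 mM, submerged human cultures lose their barrier even with bacteria.

If the combined wells match the untreated ones on both readouts at both times, run the emulsifiers at 4 mM with the inoculum unchanged.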